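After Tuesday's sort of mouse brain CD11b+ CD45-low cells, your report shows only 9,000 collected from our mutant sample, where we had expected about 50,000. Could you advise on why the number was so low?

My best guess is that the loss happened before sorting, but Tuesday's files should settle it. Compare total CD45+ events, CD11b and CD45 intensity, and viability with the control, if one was run.

If all CD45+ events are scarce, suspect the preparation, usually myelin removal or a lost pellet. Keep tissue cold, spin through 30% Percoll with the brake off, and count cells before and after.

If they are plentiful but outside the gate, the mutant microglia may have raised CD45, as reactive cells often do. Widen the CD45 and scatter gates next time, excluding Ly6C+ and Ly6G+ cells and collecting CD45-high cells separately. Look below the CD11b gate too, since with some mutations, such as developmental Arp2/3 loss, microglia can stay CD45-low while a subset loses much of its CD11b. If you see such a population, collect it separately and confirm its identity.

If many are dead, the mutant cells may be fragile. Shorten the preparation and dounce more gently.

If about 50,000 fell inside the gate but only 9,000 were sorted, look for aborts or a clog in the sort log. Filter just before loading, use a 100 µm nozzle, and dilute until efficiency exceeds 80%.

Should the next preparation be clean and still yield little, count IBA1+ cells in sections, since the mutants may simply have fewer microglia. You could then pool two brains per sample. Meanwhile, keep the 9,000 if they were lysed or frozen, as that is enough for low-input RNA-seq.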